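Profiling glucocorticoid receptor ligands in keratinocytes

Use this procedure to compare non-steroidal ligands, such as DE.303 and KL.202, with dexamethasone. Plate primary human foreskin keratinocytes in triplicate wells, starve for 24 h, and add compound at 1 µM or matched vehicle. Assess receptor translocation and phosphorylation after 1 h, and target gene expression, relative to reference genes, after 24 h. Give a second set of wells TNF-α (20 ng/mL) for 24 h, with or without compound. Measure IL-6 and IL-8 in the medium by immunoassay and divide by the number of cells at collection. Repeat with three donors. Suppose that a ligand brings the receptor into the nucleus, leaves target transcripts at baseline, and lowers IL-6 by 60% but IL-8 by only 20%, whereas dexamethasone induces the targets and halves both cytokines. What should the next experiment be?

Test whether the cytokine suppression requires the receptor. Repeat the TNF-α challenge after receptor knockdown, alongside non-targeting siRNA, with dexamethasone as the positive control.

The pattern suggests a selective ligand that represses inflammatory genes without activating the usual targets, but translocation alone does not link the receptor to that repression. Toxicity is an unlikely explanation: secretion is already corrected for cell number, transcripts are normalised to reference genes, and generally failing cells should lose both cytokines more evenly than 60% and 20%. If knockdown abolishes suppression, the ligand is acting as a dissociated receptor modulator with a preference for IL-6. If suppression persists while dexamethasone's effect disappears, look for another target.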